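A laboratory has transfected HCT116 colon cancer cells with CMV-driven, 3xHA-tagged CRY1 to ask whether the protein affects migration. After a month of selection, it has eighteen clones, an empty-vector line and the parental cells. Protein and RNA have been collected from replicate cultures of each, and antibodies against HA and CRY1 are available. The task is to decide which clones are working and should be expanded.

The right criterion follows from what determines a band's intensity. At steady state, abundance equals synthesis rate divided by the degradation rate constant, so parental CRY1 is P = s/k.

A transgene adds synthesis t, which suggests a new level of (s + t)/k. However, CRY1 inhibits CLOCK-BMAL1, leaving only a fraction f of endogenous synthesis. It also depletes the PER proteins that shield it, potentially multiplying degradation by a factor d. In this simple model:

Clone total / parental total = (f + t/s)/d.

The ratio falls below one whenever d exceeds f + t/s. Even with over tenfold more mRNA, a clone can therefore hold less CRY1 while repressing its targets more strongly, perhaps because CRY1 represses better without PER. Increased total protein must never be required, even in a first pass. The screen instead needs to establish presence and activity.

1. Establish presence with anti-HA, advancing every full-length band, however faint.
2. Blot equal loads with anti-CRY1, exposing for parental or weaker signals. Quantify the slower tagged band, the endogenous band and their sum. A fading endogenous band suggests feedback.
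3. Measure DBP in all HA-positive clones and both controls, grown in the same format. With a nonglycolytic reference, calculate ΔCt = Ct(DBP) − Ct(reference), subtract the control ΔCt to obtain ΔΔCt, and take 2^(−ΔΔCt).
4. Look for reduced PER1 and PER2 proteins and increased BMAL1.
5. Rank by that pattern and by reproducible repression exceeding control variation. Reject clones without tagged protein or a target response, and ignore migration when choosing.
6. Where protein is low, measure total CRY1 mRNA for silencing and check whether HA could mask the epitope.

Evidence for the decrease is thin and could reflect clonal variation, and faster degradation remains a hypothesis. Allow low totals without demanding them, confirm the pattern in independent clones, and report increased CRY1 activity.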